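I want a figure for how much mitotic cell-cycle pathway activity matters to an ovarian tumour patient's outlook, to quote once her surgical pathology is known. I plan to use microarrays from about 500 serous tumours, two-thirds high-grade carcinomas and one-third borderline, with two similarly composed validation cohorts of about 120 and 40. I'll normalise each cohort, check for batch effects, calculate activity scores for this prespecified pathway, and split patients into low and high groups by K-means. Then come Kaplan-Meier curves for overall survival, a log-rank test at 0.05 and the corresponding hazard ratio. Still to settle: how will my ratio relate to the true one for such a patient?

One-third of these tumours are borderline. They proliferate slowly and most patients survive long term, whereas high-grade carcinomas proliferate rapidly and often kill within five years. K-means on a mitotic score will therefore largely recover the diagnosis, putting most borderline tumours in the low group and mostly carcinomas in the high group.

That matters because the patient's pathology will already be known. Her relevant comparison is with women who have the same diagnosis, while my ratio would largely compare carcinoma with borderline disease. It could reach severalfold even if pathway activity made no difference within either type. Both validation cohorts share the mixture, so they would tend to reproduce the inflation, and batch checks would not remove it.

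My ratio will thus substantially overstate the true one for her, which may be close to 1. I will instead fit a Cox model within the roughly 330 high-grade carcinomas, using the continuous score and adjusting for stage, residual disease and age, then validate that estimate. Borderline cases will probably provide too few deaths for their own figure.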